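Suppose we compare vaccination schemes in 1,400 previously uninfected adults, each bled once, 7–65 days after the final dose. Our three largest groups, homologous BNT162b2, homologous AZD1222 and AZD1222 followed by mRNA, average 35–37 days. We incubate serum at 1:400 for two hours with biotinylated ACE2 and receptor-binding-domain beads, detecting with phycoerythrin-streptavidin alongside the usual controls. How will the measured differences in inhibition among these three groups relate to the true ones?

The phycoerythrin signal reports how much biotinylated ACE2 remains on the beads, so anything that prevents ACE2 binding or its detection reads as inhibition. Besides blocking antibody, the candidates are soluble ACE2 and free biotin in serum. At 1:400, native ACE2 should be far below the added reagent, and biotin is heavily diluted and normally washed away before streptavidin is added. Neither should track vaccination scheme. Without blocking antibodies, all three groups would sit near the negative control.

Sampling time deserves consideration because antibodies peak within a few weeks of the final dose and then decline. With a rough half-life of one to two months, a two-day difference between group means changes levels by only about 2–5%. Manufacturing a twofold difference would take a mismatch of a month or more. Equal means do not guarantee equal distributions, but the groups would need very differently shaped sampling patterns for this to matter much. The 7–65 day window should mainly add scatter within groups.

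A single dilution also gives a bounded response. Very strong sera approach complete inhibition, while weak ones approach background. This could hide a real difference if the groups all crowded against the same limit, but 1:400 is a substantial dilution, and these schemes typically differ severalfold in antibody level. Some compression at the extremes is likely, without erasing or reversing the main contrast.

The measured differences should therefore reflect the true differences in ACE2-blocking activity in direction and broad size, with little distortion from bleed timing. Homologous AZD1222 should show clearly the lowest inhibition, while homologous BNT162b2 and AZD1222 followed by mRNA should both be much higher and fairly close, with the mixed scheme possibly ahead. The values describe inhibition at 1:400 about five weeks after vaccination, and their ratios should not be read as ratios of titres.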